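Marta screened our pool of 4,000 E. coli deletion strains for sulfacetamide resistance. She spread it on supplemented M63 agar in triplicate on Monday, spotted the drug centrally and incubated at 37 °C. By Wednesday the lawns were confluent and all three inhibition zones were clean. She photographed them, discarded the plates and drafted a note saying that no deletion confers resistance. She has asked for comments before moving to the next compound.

The note should say "inconclusive at 48 hours", and the screen should be repeated with a week of incubation. Two days generally serves for other drug classes, but sulfonamide-resistant cells can remain partly inhibited and form colonies days after the lawn is complete. Her triplicates agree, yet all three were stopped equally early. Checking growth without drug would not help, because these mutants can grow normally there.

1. Spread about ten million cells per 10 cm plate and spot the drug. Expected cells per strain under selection equal (cells plated / strains) × (selective band area / plate area). With a band of roughly 200 mm² just inside the zone edge, she will have about 60.

2. Prepare parent-only plates and incubate them equally long. They show how many colonies come from spontaneous mutation or fading inhibition.

3. Photograph at 48 hours, keep the plates from drying, and score on day seven. This is the change that matters most. An empty zone before then is no evidence against resistance.

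4. Sequence up to about 48 colonies per plate from inside the zone. Call a gene only when at least two separate colonies carry its deletion, since a lone colony may owe its growth to an unrelated mutation.

5. Mix each candidate 1:500 with its parent and repeat the assay, again for seven days. Test four colonies from inside the zone. Recovering the mutant three or four times is strong confirmation.

Seven days is a working endpoint from one species and medium, and the minimum wait is unknown. Daily photographs would show her when the excess over controls levels off. If the zones are still empty after a week, she can report that no resistance was detected under these conditions. Very small effects, essential genes and deletions that disrupt neighbouring genes could still be missed.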